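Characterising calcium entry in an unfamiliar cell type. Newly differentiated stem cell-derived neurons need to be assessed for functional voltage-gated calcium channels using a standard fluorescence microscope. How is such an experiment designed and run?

Load the cells with a calcium dye, depolarise them with potassium, and test whether the response needs external calcium and disappears with channel blockers.

1. Grow cells on coated glass, aiming for several coverslips per condition from three differentiations. Primary neurons make a useful positive control.
2. Load 2 µM Fluo-4 AM with 0.02% Pluronic for 30 minutes, wash, and wait 20 minutes. Fura-2 is better for comparing resting calcium if you have 340/380 nm excitation.
3. Image in saline containing, in mM, 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, at pH 7.4. Use FITC filters, dim illumination and about two frames per second.
4. Record a minute of baseline, apply 50 mM KCl (replacing equimolar NaCl) for 15 to 30 seconds, and wash for five minutes. Include a saline-only addition to reveal mechanical artefacts. Adding 0.5 µM TTX, 10 µM NBQX and 50 µM AP5 removes most network contributions.
5. Repeat the pulse after five minutes in vehicle, calcium-free saline with 0.5 mM EGTA, or 10 µM nifedipine, using separate coverslips. Comparing second-to-first response ratios corrects for rundown.
6. Finish with 5 µM ionomycin in normal calcium to confirm that nonresponders were loaded.

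Subtract background and report ΔF/F0 and the percentage of responding cells per differentiation, using a preset threshold such as five baseline standard deviations. Staining afterwards for MAP2 confirms that the responders were neurons.

A response that is lost without calcium and reduced by nifedipine is good evidence of L-type channels. Partial block is normal, and the remainder can be tested with 1 µM ω-conotoxin GVIA for N-type and 200 nM ω-agatoxin IVA for P/Q-type channels. What survives may still include L-type entry, since CaV1.3 is less sensitive to nifedipine than CaV1.2. Cadmium at 100 µM blocks broadly, but can brighten the dye if it enters cells.

If only ionomycin works, the cells may be immature, so retest in two weeks. Patch clamp is the fallback, particularly for T-type currents, which this assay can miss.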